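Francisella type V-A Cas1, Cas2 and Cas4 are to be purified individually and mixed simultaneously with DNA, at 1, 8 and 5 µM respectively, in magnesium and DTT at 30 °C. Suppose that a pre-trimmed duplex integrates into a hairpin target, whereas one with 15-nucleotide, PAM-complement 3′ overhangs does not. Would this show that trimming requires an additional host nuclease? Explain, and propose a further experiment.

Model answer. An inactive integrase is the obvious concern, but integration of the pre-trimmed duplex excludes it.

The inference treats a failed mixture as evidence of a missing component, although the components were only ever tried all at once. An activity can be present and yet be suppressed by a neighbour in the tube. A control that bypasses the suppressed step will still work, which makes the case for a missing factor look stronger than it is.

Here the bypass is the pre-trimmed duplex, and the step in doubt is cleavage by Cas4. The supposed result is expected even with fully competent Cas4, so it cannot establish a need for a host nuclease.

With separately purified proteins from this system, 1 µM Cas1 abolishes cleavage by 5 µM Cas4, the reverse of the activation seen in some type I systems. Cas1 may change Cas4 by binding it or may shield the DNA.

The further experiment is to change the order. Treat the long substrate with about 5 µM Cas4 alone for 30 minutes at 18 °C, titrating to avoid destroying it. Then supply Cas1, Cas2 and target for 30 minutes at 30 °C. Run simultaneous and no-Cas4 reactions alongside, plus pretreatment with a catalytic Cas4 mutant to exclude contaminating nucleases. Product should appear only where active Cas4 acted first.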